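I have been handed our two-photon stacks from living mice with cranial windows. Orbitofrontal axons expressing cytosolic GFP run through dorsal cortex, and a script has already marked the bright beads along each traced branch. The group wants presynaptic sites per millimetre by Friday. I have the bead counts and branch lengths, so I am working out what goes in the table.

These beads appear wherever extra cytoplasm holds extra GFP. Some will lack synapses, while synapses on thin shafts go unseen. I need p × N / (s × L), with N beads, length L, synaptic fraction p, and fraction s of presynaptic sites detected. Labs disagree about the fractions, and fixed-tissue values may not transfer to live imaging, so I should check both by electron microscopy of these branches. For Friday, I'll report N / L as raw varicosity density, with a sensitivity range over stated values of p and s. I can't assume the errors cancel.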